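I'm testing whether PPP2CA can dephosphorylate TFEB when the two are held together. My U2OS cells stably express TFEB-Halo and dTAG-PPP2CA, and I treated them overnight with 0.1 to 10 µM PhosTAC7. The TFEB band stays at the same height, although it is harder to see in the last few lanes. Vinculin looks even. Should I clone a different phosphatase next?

Swapping enzymes is the usual response to a missing shift, but it assumes that the tags and bridge gave the enzyme a fair test. Your faint lanes suggest otherwise. Halo-binding chloroalkanes can drive TFEB-Halo levels down as the dose rises while leaving its mobility unchanged. Destabilisation and poor geometry are possible explanations, though neither is proven.

Put your cloning effort into bromoTAG-TFEB, and retain dTAG-PPP2CA. Connect them with BDPIC, which binds non-covalently, using 100 nM for two hours. With overexpressed proteins, you can expect movement within about half an hour.

Run both tag systems through a dose series with active PPP2CA, the H118Q mutant, and bare dTAG. Adjust transduction to equalise them, since the mutant may express weakly. Track the complete TFEB smear against vinculin, and phospho-TFEB against total TFEB. Include lambda-treated lysate as a migration marker.

Signal loss common to the three lines indicates depletion by the compound. Count a shift or reduced phospho fraction only if it depends on both bridge and working enzyme, then confirm the interaction by co-immunoprecipitation.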